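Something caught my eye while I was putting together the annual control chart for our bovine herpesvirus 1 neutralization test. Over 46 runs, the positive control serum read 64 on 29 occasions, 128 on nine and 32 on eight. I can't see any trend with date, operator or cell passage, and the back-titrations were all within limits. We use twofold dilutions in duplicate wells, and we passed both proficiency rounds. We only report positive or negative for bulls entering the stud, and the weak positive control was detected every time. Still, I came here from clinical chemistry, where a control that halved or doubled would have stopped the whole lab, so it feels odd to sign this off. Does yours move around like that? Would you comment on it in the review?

That much movement is normal for a neutralization test, and I'd sign it off. All 46 results are within one twofold dilution of 64, which is the usual acceptance range, with 63% on target and the rest split almost evenly on either side.

It looks alarming beside clinical chemistry because the readout moves in whole dilution steps. Halving or doubling is the smallest change you record, and with duplicate wells, one well tipping either way can shift the endpoint. Small, acceptable differences in virus dose and cells are enough to do that. For your positive or negative reporting, the most relevant evidence is that the weak positive was detected every time, supported by the back-titrations and proficiency results.

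I would put a short comment in the review, so that an auditor can see the variation was assessed:

"Across 46 runs, the positive control had a median titer of 64 (32 in eight runs, 64 in 29 and 128 in nine). All results were within one twofold dilution of the median, with no apparent trend by date, operator or cell passage. All back-titrations were within limits, the weak positive control was detected in every run, and both proficiency rounds were passed. Performance was satisfactory and no corrective action is required."

If your SOP doesn't already say so, define the target as 64 with an acceptable range of 32 to 128, and plot the chart on a log2 scale so that the steps are evenly spaced. Reserve investigation for a result two or more dilutions from target, a sustained run on one side of it, a missed weak positive or an out-of-range back-titration. Nothing you describe calls for extra work this year.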